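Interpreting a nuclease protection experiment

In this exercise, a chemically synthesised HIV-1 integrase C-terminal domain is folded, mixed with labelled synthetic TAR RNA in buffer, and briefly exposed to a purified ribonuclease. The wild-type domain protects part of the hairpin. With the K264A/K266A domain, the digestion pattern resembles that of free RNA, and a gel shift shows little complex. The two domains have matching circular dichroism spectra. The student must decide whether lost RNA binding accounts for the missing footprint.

A mutant's phenotype becomes ambiguous when the altered surface has another partner in the system. This happens with K264A/K266A in virion maturation experiments, because the substitutions impair the domain's binding to host INI1/SMARCB1 about as much as its binding to RNA. Such work needs parallel assays for both partners.

Here, every component is synthetic or purified, and INI1 is not among them. The ordinary interpretation therefore applies. Confirm equal protein concentrations, RNA loading and digestion times, then attribute the missing footprint to weakened RNA binding. No INI1 assay is needed.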